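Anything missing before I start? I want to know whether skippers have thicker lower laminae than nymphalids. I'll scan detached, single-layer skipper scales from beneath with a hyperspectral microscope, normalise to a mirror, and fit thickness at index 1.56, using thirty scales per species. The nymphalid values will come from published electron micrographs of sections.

Your two groups differ in method as well as ancestry. When one side of a comparison is modelled and the other is measured directly, any bias in the model becomes part of the group difference. Your skippers could seem thicker even if the families are identical.

Nymphalid laminae can reflect with peaks and troughs 40–80 nm redder than their sections imply, which adds 20–25 nm to a spectral estimate. It isn't due to tilt or coating, and remains unexplained. Results vary among labs, so for skippers on your instrument this is something to suspect and test.

Before the full run, scan and then section skipper scales of several thicknesses. Derive a thickness offset from some, and see whether it correctly predicts the others. If so, apply it before comparing families. Otherwise, compare sections with sections.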